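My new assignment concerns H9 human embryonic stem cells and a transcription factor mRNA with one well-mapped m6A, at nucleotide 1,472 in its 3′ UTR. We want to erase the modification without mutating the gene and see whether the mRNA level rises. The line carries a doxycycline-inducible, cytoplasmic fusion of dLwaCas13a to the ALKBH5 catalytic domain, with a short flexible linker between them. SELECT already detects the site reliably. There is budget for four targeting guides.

I should put three of the four guides directly over nucleotide 1,472. Their spacers will be the reverse complements of 1,458–1,485, 1,453–1,480 and 1,463–1,490, provided each is unique. The first is the default −14 to +13 window, and the others allow for not knowing where in the spacer the base is best placed.

It feels wrong to bury the substrate in a duplex when ALKBH5 likes single-stranded RNA. Yet this construct works with overlapping guides and can fail with one lying just outside the site. The generous distances quoted for dCas13b with full-length ALKBH5 belong to that editor. As the cutoff rests on little evidence, my fourth guide will target 1,480–1,507, a likely negative that lets me check it.

After about a day in doxycycline, I will calculate SELECT product as 2^(−ΔΔCt), relative to an unmethylated position on this mRNA and to uninduced cells. An increase signals demethylation, which should be partial. Before attributing any rise in mRNA to the edit, I will compare the best guide with a non-targeting control and with the same guide on the inactive H204A fusion.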